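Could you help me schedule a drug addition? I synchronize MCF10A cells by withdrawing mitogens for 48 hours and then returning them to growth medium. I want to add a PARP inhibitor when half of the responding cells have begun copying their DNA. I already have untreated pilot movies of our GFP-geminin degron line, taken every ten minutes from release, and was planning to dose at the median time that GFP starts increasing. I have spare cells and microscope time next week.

Measure the gap between GFP onset and detectable DNA synthesis in your released cells, and add it to your dosing time. Expect about an hour. GFP starts accumulating when APC/C-Cdh1 shuts off, which is a fair marker of replication in cycling MCF10A but precedes detectable EdU in the first cycle after starvation. At your planned time, fewer than half of the responders would be detectably replicating.

Start with the pilot movies. Fit the region around each lasting increase to F(t) = a + b·t + c·max(0, t − t0), where t0 is onset. Then freeze those settings, because the gap you measure is specific to the detector.

Next week, film released wells beside unstarved ones, both without drug. Choose a moment when many cells are entering S phase, perhaps an hour or two after the pilot's median onset. Add EdU for ten minutes, fix without a chase, and register the stained cells to their traces.

Arrange the cells by how long before fixation their GFP began rising. Try 20-minute bins, with enough fields to put over 50 cells in each. Draw a median EdU curve for each condition, using GFP-low G1 cells as background. The time at which the curve rises and remains above background is d.

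The unstarved wells should give a value near zero, and an independent repeat should give a similar gap in released wells. Look at individual EdU intensities on a log scale too. Some cells may start ahead of the median, and the assay can miss very slow synthesis.

Now compute t0 + d − release time for each pilot responder, and dose at the median of those values. This times the population, so it won't be exact for any one cell.

If you must dose before calibrating, assume d is one hour and record that choice. The evidence for it is limited to one line, so measure again if you change cells, reporter or arrest method.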